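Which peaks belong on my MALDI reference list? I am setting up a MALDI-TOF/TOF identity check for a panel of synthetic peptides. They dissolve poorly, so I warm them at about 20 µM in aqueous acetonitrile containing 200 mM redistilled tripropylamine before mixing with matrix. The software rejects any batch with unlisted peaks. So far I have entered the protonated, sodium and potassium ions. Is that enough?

Best answer: You should also watch for a peak 40.031 Da above each protonated peptide. Tripropylamine can contain propionaldehyde even after distillation, and this condenses with the N-terminus, losing water to form a Schiff base. The reaction happens in the tube, so your solvent could make a good batch fail whichever instrument you use. Changing to trimethylamine or triethylamine can simply move the shift to +12.000 or +26.016 Da.

Start by estimating exposure as amine concentration times aldehyde fraction. Taking a rough, indirect figure of 0.05–0.07% for tripropylamine, you would have 100–140 µM aldehyde against 20 µM peptide. That signals a risk but does not predict yield.

Next, look for both the parent and the adduct. Divide the shift by the charge, which is usually one in MALDI, and allow it as a variable N-terminal modification in any search. Calibrate well enough to confirm the added composition, then fragment the peak. The b ions should move while the y ions stay put. Lysine could react too, although the N-terminus is the likelier site.

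The real fix is to pretreat the solvent. Add n-propylamine at 7–9 mol% of the tripropylamine, which is 14–18 mM for you, and leave it for 20 minutes at room temperature before dissolving anything. It ties up the aldehyde. If you later use amine-reactive labels, consider another base, because propylamine competes for them.

Then spot one peptide prepared without base, with untreated base and with pretreated base. The extra peak should appear only with untreated base. Peptide spiked with propionaldehyde serves as a positive control. To examine the bottle itself, use headspace GC-MS, since proton NMR can miss traces and Schiff's color test is qualitative and sensitive to pH.

The evidence covers only a few peptides, mostly in molar amine, and the reaction is reversible. Your spots may show little adduct, so let those controls decide.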